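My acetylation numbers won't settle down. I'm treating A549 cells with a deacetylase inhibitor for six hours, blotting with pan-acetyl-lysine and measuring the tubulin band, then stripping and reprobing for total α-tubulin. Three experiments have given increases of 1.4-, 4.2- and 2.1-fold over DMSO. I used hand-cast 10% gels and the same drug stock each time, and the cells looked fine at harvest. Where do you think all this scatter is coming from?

My best bet is the DMSO measurement. Pan-acetyl-lysine antibodies often barely detect basal tubulin acetylation, so you're dividing by a small, uncertain number. A treated signal of 20 over a control of 5 or 10 gives fourfold or twofold. Switch to an acetyl-K40 tubulin antibody such as 6-11B-1, starting around 1:5,000.

The other likely contributors, in order, are these:

- Stripping removes protein unevenly and can leave antibody behind at exactly the position you reprobe. Pair mouse 6-11B-1 with rabbit anti-α-tubulin for two-colour detection, or run duplicate gels.
- Total tubulin saturates easily at ordinary loads. Find the linear range with a dilution series, expecting to need only 2 to 10 µg.
- Acetylation can shift with culture conditions or after lysis. Match confluence and feeding times, use single-use drug aliquots and lyse directly in hot SDS buffer.

Before treating more cells, run your leftover lysates from all three experiments in duplicate on one gel, alongside a twofold dilution series of a treated sample. If the fold changes converge, the scatter came from blotting. If duplicates agree but experiments still differ, look at culture and harvest, and run a dose response in case you're on the steep part of the curve.

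All three experiments show an increase, so the effect is probably real. Analyse log ratios and report the geometric mean, currently about 2.3-fold.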